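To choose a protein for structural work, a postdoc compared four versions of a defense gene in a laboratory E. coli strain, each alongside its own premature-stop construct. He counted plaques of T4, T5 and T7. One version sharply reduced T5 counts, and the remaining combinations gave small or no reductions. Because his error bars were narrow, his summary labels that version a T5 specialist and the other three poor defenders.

The sharp drop does establish protection against T5. However, both "specialist" and "poor" depend on small plating effects meaning little defense, and they may not. A phage that makes far fewer offspring per cell can often still produce a visible plaque. Narrow error bars show that the counts are precise without showing that they capture this loss. In liquid, the loss multiplies with each round of infection and appears in the final titer.

I recommend measuring liquid replication for all twelve combinations before choosing a protein.

First, induce each version and its stop control identically, confirm that they grow at the same rate, and match their densities in exponential phase. Slower growth could mimic defense. Next, add equal doses of about one phage per 100 to 1,000 cells, and dose a flask of sterile medium as the input reference.

Shake the flasks for around three hours, adjusting dose and time from a pilot with each phage. The control should gain at least a hundredfold without reaching its plateau, after which the gap can close. T7 is fast and will probably need earlier sampling. Then clear the samples of cells and count phage on a single permissive, undefended host, so that defense acts only in the flask.

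Divide each final titer by the input to obtain R. Log protection is log10(R of stop control / R of intact gene), averaged over three or more biological replicates and reported with its uncertainty. An R of about one or less means no net replication, while an R reproducibly between one and the control value means partial defense. Redo any run whose control barely amplified.

Rank the versions separately for each phage, because cycle times differ, and keep the plating values alongside. Liquid has given stronger, more reproducible effects for one enteric abortive-infection family, but other systems may favor agar. Neither assay reveals mechanism. To test for abortive infection, use about five phages per cell and look for cell death with little phage release.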